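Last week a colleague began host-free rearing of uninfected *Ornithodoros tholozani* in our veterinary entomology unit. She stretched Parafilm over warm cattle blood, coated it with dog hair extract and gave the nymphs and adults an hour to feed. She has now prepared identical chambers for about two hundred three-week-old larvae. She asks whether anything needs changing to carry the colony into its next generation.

Put the larvae straight into the blood and leave them there overnight. They appear too small to attach and feed through film, so chambers that suit the older ticks could stop this generation at its first meal. Immersed larvae can engorge, and roughly nine in ten or more should survive.

At three weeks, hers fall inside the usable age range of 14–32 days from hatching. Until the feed, they should stay at 25°C and 80% relative humidity without light. The cattle blood must be heparinized, PCR-negative for *Borrelia* and no older than seven days.

She should add five larvae to 100 µL of it in a 1.5 mL conical microcentrifuge tube, and set that in a 35°C water bath until morning. She should then take off the blood, rinse the larvae three times in phosphate-buffered saline and let them dry on tissue.

Each engorged larva needs a tube to itself, with two holes in the lid and breathable tape covering them from within. These tubes go back to the dark incubator for the moult. Larvae that have not fed can be offered blood again the following week.

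She should not commit all two hundred at once. Nobody has established the best length of immersion, so a few tubes with recorded start and finish times come first. Her denominator for engorgement and death is every larva exposed, while for moulting it is only the engorged ones. First-stage nymphs are the signal to expand. Crowding the tubes, shortening the soak or using younger larvae would each need its own check, and any effect of immersion on later behaviour is unknown.

Her chambers become useful again after the moult, with five ticks of one stage over 1.5 mL of blood for an hour at 37°C. For first-stage nymphs, she should perforate the film with a 23-gauge needle.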